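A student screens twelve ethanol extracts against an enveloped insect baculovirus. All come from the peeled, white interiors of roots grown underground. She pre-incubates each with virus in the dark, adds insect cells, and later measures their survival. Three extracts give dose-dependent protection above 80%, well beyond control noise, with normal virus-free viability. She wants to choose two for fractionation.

**When does the usual ranking by protection mislead?**

It misleads when traces of pheophorbide A, a chlorophyll product common in leaf extracts, explain the protection, even in darkness. One then quantifies it and favors extracts exceeding the pure pigment's predicted effect. Laboratories report mixed results, so check that effect in your own assay when screening leaves.

**Does that concern apply here?**

No. White underground tissue has essentially no chlorophyll to supply the pigment.

**How should she choose?**

She should rank as usual, taking the two that protect strongly at the lowest non-toxic doses.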